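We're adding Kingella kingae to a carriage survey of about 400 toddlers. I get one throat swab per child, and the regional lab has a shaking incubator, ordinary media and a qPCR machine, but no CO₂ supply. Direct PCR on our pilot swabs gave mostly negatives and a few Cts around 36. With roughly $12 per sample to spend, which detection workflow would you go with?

Use selective broth enrichment followed by qPCR, since Kingella grows aerobically without added CO₂. Transport swabs in liquid Amies and, the same day, inoculate half into 3 mL of brain heart infusion with 5% serum and 2 µg/mL vancomycin to suppress Gram-positives. Freeze the remainder.

Shake overnight at 35 to 37°C, then pellet 1 mL, wash, boil in Chelex and test 2 µL with an internal control. Choose a published species-specific groEL or mdh assay, because rtxA also detects K. negevensis. Expect roughly $6 to $9 per child.

First compare direct and enriched results on 30 swabs plus weak spikes. If enrichment doesn't help, column-extract the pelleted Amies instead.

Carriage is often only around 10%, so most results should be negative. Swab the tonsils and posterior pharynx firmly.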